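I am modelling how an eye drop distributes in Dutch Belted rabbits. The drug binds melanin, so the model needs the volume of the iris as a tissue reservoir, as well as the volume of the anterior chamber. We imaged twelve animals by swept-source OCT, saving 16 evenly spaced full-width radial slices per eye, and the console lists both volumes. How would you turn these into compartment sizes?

Most people would average the console values and enter them directly, which is likely to make the reservoir too small. The melanin that binds your drug also dims the beam, concealing the iris root and rear surface, while the pupil rim blends into the lens. Automatic boundaries tend to exclude these regions however good the scan looks. At a given tissue concentration, missing a tenth of the iris means missing a tenth of the drug stored there.

I would proceed as follows.

1. Review all 16 slices per eye, beginning at the periphery. Continue each iris outline until it meets the ciliary body. This is the edit that matters most, because area far from the axis sweeps out the most volume.
2. Recover the pupil rim and follow the outside of the posterior pigment epithelium.
3. Shift any recess point lying on the ciliary body to the angle's apex, and correct the anterior lens line.
4. Have another reader inspect the tracings. The root is uncertain even for experts, so agree on the landmark together.
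5. For all 32 half-slices, measure the area A and the distance r from its centroid to the scan axis. Compute V ≈ (π/16) Σ(A × r) for each compartment. Working in millimetres gives microlitres.
6. Re-examine eyes in which the iris decreases or the chamber alters by over a few percent.
7. Run the model with the corrected volumes, then vary the iris across the spread of your corrections to see how much the predictions depend on it.

For orientation, older human eyes typically need 3-3.5 µL more iris and about 1% less chamber. That guidance has a narrow basis, and you should not transfer it to rabbits. If you want a shortcut for later animals, derive it from the corrected-minus-automatic differences in these twelve.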